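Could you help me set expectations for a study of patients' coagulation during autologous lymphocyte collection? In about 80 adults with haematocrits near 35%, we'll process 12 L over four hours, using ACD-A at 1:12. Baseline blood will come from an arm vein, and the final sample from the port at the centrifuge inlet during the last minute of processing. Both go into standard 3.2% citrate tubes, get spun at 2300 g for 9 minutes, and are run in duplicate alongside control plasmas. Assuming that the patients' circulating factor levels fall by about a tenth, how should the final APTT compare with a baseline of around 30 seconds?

I'd expect a 10% fall in factors to add only a second or two to the APTT, since all would remain well above limiting levels. But I need to consider what is in each tube. ACD-A joins the blood close to the access needle, so blood at the centrifuge inlet is already anticoagulated, and the tube citrates it a second time.

ACD-A contains about 113 mM citrate, so 1:12 contributes roughly 9 mM to the line blood. Citrate stays outside the red cells. At a haematocrit of 35%, I estimate about 16 mM in the baseline tube's plasma and 27 mM in the final tube's, resembling a badly underfilled tube. The APTT adds a fixed amount of calcium, usually an equal volume of 25 mM, so the extra citrate will substantially reduce free calcium and slow clotting. Citrate circulating in the patient is much lower, typically around 1 mM.

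The ACD-A also dilutes the plasma by a further 12% or so, about as much as the change being studied. Duplicates and control plasmas won't expose either error.

I therefore expect the final APTT to be clearly longer than the 31–32 seconds that the patients' factor levels would justify, plausibly around 40 seconds or more, although the size depends strongly on the reagent. Much of that rise would be a sampling artefact. I'd take the final sample from a peripheral vein away from the return line, exactly as at baseline, and pair it with a port sample in a few patients if the bias needs measuring.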